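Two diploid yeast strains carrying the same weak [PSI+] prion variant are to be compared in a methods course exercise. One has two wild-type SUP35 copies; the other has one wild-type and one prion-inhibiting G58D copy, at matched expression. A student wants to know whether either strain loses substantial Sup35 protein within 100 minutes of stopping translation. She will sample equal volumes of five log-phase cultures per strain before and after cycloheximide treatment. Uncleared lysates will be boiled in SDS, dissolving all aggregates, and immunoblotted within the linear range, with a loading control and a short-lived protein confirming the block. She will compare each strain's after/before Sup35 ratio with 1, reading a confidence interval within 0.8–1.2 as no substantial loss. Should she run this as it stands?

The claim at stake is a narrow one, that total Sup35 in each strain changes little during 100 minutes without translation. If that holds, the after/before ratios will cluster near 1. My concern is whether a substantial loss could give the same result.

Continued synthesis could replace degraded protein, but the short-lived control would expose a failed block. Sup35 could also move between aggregated and soluble pools, particularly with G58D present, so that better recovery at the later time masks a loss. That would matter if lysates were cleared or aggregates stayed in the wells. Here nothing is spun out and all aggregates are dissolved, so both pools are counted. Saturated bands could hide a decline too, but detection is within the linear range.

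Sampling deserves a look, because some cells may finish dividing after cycloheximide is added. This would lower Sup35 per cell without any degradation. Equal culture volumes, however, contain the same amount of a stable protein however it is shared among cells. A loading control that decayed alongside Sup35 could flatten a normalized ratio, but with equal volumes that shared decline would show in the raw bands she will already have.

The heterozygote raises a further point, since an ordinary Sup35 blot will not separate the two forms. Losing 30% of one form would lower the total by only about 15%. That limits what she could say about either allele, but her question concerns the total. Likewise, cycloheximide may itself alter turnover, but she is asking what happens after translation stops, and each strain serves as its own baseline.

That leaves noise. With five cultures, a 95% interval extends about 1.24 standard deviations either side of the mean, so the ratios need a standard deviation below roughly 0.16 even when centered on 1. She may not achieve that, but noisy blots would widen the interval and leave the result inconclusive rather than falsely reassuring.

She should run the experiment as it stands.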